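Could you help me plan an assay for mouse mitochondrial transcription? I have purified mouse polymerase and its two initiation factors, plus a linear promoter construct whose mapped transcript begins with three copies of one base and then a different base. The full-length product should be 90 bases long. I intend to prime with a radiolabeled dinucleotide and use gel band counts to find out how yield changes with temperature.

A labeled primer reports only the RNA that it starts, so poor priming looks like weak transcription. With purified human proteins at the mitochondrial light-strand promoter, which also opens with three identical bases, a dinucleotide given one nucleotide slips or reaches a dead end. The +1 to +3 trimer primes well there, and the +2 to +4 trimer poorly. If similar side reactions occur in your complete mouse reactions, you could underestimate activity.

Begin by testing equal amounts of your three corresponding labeled primers separately, with all four nucleotides, for 10 minutes. On a denaturing gel retaining free primer, compare the fraction of each lane's counts at 90 bases, or 89 for the +2 to +4 trimer.

"Can I count on the human favorite winning, and what if nothing works?"

No, it isn't an established rule for other polymerases. If all three fail, recheck the start site and run an unprimed reaction with a labeled nucleotide. If yields are alike, keep your dinucleotide. Otherwise, take whichever gives the most correctly sized RNA.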